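Can two agreeing experiments share one mistake? In yeast rescue screens, a cloned gene sometimes acquires a foreign tail that, for unknown reasons, lets its protein correct a defect. A version with a detection tag on that end can rescue too, while the normal protein cannot. Repetition confirms little when every version carries an addition.

That brings me to your proposal.

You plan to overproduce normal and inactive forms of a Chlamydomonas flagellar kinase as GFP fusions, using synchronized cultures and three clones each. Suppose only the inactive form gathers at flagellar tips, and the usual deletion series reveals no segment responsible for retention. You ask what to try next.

Every deletion would keep the same appendage, and appendages can supply interactions of their own. Your GFP corresponds to the yeast tail, except that its effect might require the mutation too. In Tetrahymena, GFP can give a weakened kinase a tip accumulation, probably through self-association. In your alga that is only a suspicion, but you could be hunting a retention signal that doesn't exist.

An identically tagged wild type cannot exclude an artifact confined to the mutant. Before deleting more, remake both full-length forms with an unrelated monomeric tag, preserving promoter, linker and position. Check wild-type activity, then compare all four at similar expression. Resume mapping only if the mutant's accumulation survives the swap.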